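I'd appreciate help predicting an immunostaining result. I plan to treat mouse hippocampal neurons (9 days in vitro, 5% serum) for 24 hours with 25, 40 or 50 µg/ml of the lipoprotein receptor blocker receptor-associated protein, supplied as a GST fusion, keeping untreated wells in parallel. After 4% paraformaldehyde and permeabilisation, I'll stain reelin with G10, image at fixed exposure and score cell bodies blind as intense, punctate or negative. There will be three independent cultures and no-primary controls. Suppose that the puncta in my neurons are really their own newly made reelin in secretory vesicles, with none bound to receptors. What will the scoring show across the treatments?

Under the stated assumption, reelin is made in the endoplasmic reticulum, passes through the Golgi into vesicles and is then secreted. Fixation retains the intracellular pool, and permeabilisation lets G10 reach it. Secreted reelin, along with any from serum, mostly leaves with the medium. Added receptor-associated protein acts on receptors at the surface and in endosomes, so it blocks binding and uptake, neither of which supplies these puncta.

The blocker could conceivably affect production indirectly. The endogenous protein is a chaperone in the endoplasmic reticulum, but material added to the medium is largely endocytosed and sent to lysosomes. Reduced receptor signalling might also feed back on reelin synthesis, but it would have to nearly empty the vesicles, or greatly overfill them, to move cells between such coarse categories. There is little reason to expect that within 24 hours.

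The GST tag is another possible influence, since untreated wells do not control for it. However, the top dose is roughly 0.8 µM fusion protein, and GST has no established effect on reelin production or G10 binding. Free protein is also washed away before staining. A tag effect large enough to change the scores is unlikely, and a GST-only well would matter mainly if an unexpected shift appeared.

The scoring should therefore show essentially the same proportions of intense, punctate and negative cell bodies in untreated wells and at 25, 40 and 50 µg/ml. Puncta should persist without a dose trend, and no-primary controls should remain negative.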